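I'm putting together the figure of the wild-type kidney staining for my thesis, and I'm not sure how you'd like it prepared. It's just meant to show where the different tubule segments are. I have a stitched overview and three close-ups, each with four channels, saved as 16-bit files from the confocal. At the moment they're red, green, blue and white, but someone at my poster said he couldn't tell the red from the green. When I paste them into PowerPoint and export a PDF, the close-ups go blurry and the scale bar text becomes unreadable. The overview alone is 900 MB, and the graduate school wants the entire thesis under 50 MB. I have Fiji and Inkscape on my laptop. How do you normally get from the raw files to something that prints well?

I'd prepare the panels in Fiji, assemble them in Inkscape and export the PDF from there. PowerPoint is probably compressing your images, along with any scale bar text burned into them.

Decide on the printed size first, for example a 160 mm overview above three 51 mm close-ups. At 300 dpi the overview needs only about 1,900 pixels across, and 1,200 pixels gives each close-up a generous 600 dpi. The whole figure should come to roughly 5 to 10 MB or less.

Open copies of the raw files with Bio-Formats in composite mode and check the pixel size under Image > Properties. Change red to magenta, keep green, and use blue for nuclei and white for the remaining marker. That works well when markers occupy separate segments, but magenta and green overlap as white, so add grayscale single channels if overlap matters. Adjust brightness and contrast linearly, keeping faint tubules visible.

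Downsize with Image > Adjust > Size, with averaging ticked, then convert to RGB. Check the colors with Image > Color > Simulate Color Blindness. Add scale bars with the text hidden, perhaps 1 mm for the overview and 50 µm for close-ups, flatten and save as PNG. Put each bar's length in the filename so you can't lose track of it.

In Inkscape, set the page to your figure size, embed the PNGs and lock their proportions before resizing. Add panel letters, segment names and scale labels as 8 to 10 point text, with boxes on the overview locating the close-ups. Save as PDF, which keeps the lettering sharp.

LaTeX takes that PDF directly. For Word, export a 600 dpi PNG and turn off image compression before inserting it, then check the final thesis PDF for sharpness and size. If it's too large, a high-quality JPEG of the overview is fine. Print a page at actual size, because blue often comes out too dark and may need lightening.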